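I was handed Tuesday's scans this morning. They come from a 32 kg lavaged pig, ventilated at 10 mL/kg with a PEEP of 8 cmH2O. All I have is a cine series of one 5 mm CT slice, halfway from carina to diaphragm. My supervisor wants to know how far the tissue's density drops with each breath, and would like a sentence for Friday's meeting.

I'll subtract expiratory from inspiratory density, but am I comparing the same tissue? Inspiration brings slightly more cranial lung into view. Basal collapse tempts me to think that lung is airier, yet locally pigs get denser towards the hila, by around 3 HU/mm. A few millimetres of travel would therefore hide roughly 5–15 HU. I'll call my result a fixed-plane fall that is probably conservative. Other labs' findings vary, so I'll request three simultaneous adjacent slices during ventilation next time and check which way our gradient runs.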